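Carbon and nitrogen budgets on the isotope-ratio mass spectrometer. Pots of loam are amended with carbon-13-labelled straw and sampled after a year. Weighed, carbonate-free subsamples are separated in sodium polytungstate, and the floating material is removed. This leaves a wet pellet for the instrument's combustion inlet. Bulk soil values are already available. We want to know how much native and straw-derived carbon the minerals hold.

1. Confirm that the reagent contains no C or N, because some stays behind.
2. Aspirate the liquid and leave the pellet unwashed. Rinsing sodium-saturated soil mobilises organic matter, and three washes can cost roughly a tenth of total soil carbon.
3. Dry at 50 °C, weigh with the salt, and grind everything. Agree residue handling with the operator.
4. Calculate pool C = measured C × salt-inclusive mass / starting dry soil mass, so that salt dilution cancels. Multiply by the straw-derived proportion to obtain straw carbon.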